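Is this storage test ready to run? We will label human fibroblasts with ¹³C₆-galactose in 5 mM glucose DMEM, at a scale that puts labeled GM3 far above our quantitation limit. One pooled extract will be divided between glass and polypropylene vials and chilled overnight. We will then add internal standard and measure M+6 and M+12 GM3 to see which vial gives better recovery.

The reduced medium caught my eye, because cells short of a supporting ingredient can produce less than they are able to. Mouse B cells briefly deprived of serum switch less to IgE antibody despite continued stimulation, because they lose its steroid hormones. Your fibroblasts may underproduce too: low glucose reportedly gives much weaker galactose labeling than 25 mM, probably by slowing synthesis.

That would mislead you if you were judging synthetic capacity or struggling for signal. But every vial receives the same extract, with plenty to measure. Any shortfall happens before the split and cannot favor glass or plastic.

You are also already counting M+12, the dominant labeled form of GM3 even in high glucose. Keep your medium, compare the standard-normalized signals between vials, and run the test as written.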